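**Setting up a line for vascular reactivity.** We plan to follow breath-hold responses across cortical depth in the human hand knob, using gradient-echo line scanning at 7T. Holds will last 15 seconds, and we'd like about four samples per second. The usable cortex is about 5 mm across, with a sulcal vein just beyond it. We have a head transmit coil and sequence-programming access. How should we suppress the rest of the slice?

**Best answer:** You need suppression that extends for many centimetres yet stops within about a millimetre. Stretching a pulse's coverage stretches its border as well, leaving partly untouched tissue inside the area supposedly removed.

Here that tissue would include the vein and the adjoining folds. A breath hold affects them all, and an unencoded line adds them to your target, so you could mistake a large venous response for high reactivity in one layer.

Two ordinary slabs won't give you the width of their gap. Depending on the installation, a 7–9 mm line may take a +4 mm gap or actual overlap. You can find out by imaging progressively smaller gaps from your intended positive one, stopping when centre signal becomes inadequate, but squeezing down to 4 mm costs heavily in signal.

Use your programming access to build four Shinnar–Le Roux bands, which can give about 4 mm. Place two 15 mm bands 3 mm apart, with time-bandwidth product 19, duration 7.8 ms and flip angle 110°. Cover the remainder with two 120 mm bands (product 2.7, 3.8 ms, 120°), their soft edges well back from the line. Apply root flipping to reduce peak power, and keep TR near 250 ms, as SAR becomes limiting around 200 ms. In each session, inspect a saturated, phase-encoded image for width, centring and residual fat.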